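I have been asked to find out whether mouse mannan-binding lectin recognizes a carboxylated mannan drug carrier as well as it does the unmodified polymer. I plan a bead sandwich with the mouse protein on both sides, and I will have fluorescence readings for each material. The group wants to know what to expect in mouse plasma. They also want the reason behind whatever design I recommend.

I need more than one calcium level. With the human lectin, carboxylated mannan gives less sandwich signal than native mannan, and moving from 5 mM calcium chloride to 30 or 100 mM shrinks the difference without erasing it. Whether the mouse protein does this is something I must test.

That observation is my reason, and I cannot offer a settled mechanism. Carboxylates might interact with calcium in a way that hinders recognition, or salt might screen charge or reshape the polymer. The leftover difference is unexplained too. I therefore have no grounds to call high calcium more accurate.

I will titrate both materials to below saturation at those three levels and at physiological calcium, keeping each constant through capture, washing and detection, with matching blanks. If the difference moves, I will see whether 75 mM extra sodium chloride in the 5 mM buffer restores as much signal as 30 mM calcium, which would suggest a general salt effect. I will then report the series as buffer-dependent. Either way, my plasma prediction will come from physiological calcium.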